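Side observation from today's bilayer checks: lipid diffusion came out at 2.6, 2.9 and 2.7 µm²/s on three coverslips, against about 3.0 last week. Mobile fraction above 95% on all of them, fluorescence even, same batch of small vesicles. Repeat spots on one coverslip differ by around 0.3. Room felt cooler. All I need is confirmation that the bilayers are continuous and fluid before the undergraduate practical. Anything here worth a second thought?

No, those bilayers are fine for the practical. Diffusion of 2.6 to 2.9 µm²/s is typical of a fluid supported bilayer on glass, and even fluorescence with a mobile fraction above 95% is good evidence of continuity. A layer of unruptured vesicles or disconnected patches would recover poorly.

Today's average is about 0.3 below last week's, which is the same as the variation between spots on one coverslip. A cooler room would also slow diffusion slightly, so there is nothing to chase or repeat.

Keep them covered and under buffer, and remind the students to leave some liquid behind when rinsing, since even a passing air bubble can strip a bilayer.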